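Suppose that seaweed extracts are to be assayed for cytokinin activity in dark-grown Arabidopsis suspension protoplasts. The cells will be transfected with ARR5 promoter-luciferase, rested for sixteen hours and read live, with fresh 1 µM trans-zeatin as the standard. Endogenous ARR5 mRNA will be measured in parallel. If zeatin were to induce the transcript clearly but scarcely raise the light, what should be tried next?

Most people would suspect unhealthy cells or spoiled hormone, but transcript induction would rule out a failure of either to signal.

Attention should turn to the measurement, which reflects past production as well as present activity. A lasting product can gather before stimulation and obscure an event that a shorter-lived one shows plainly. Responsive cells therefore need not give a responsive reporter.

Here the lasting product is probably luciferase. Sixteen hours of rest raises basal light and hides most induction, while leaving the endogenous transcript response intact. Active extracts would be scored as empty, and longer luciferin equilibration should not be counted on to help.

The next attempt should move the first reading to about six hours after transfection. It should also include ARR2, since the reporter alone rises only slightly even at that time, apparently because native B-type regulators are in short supply. Use 1 µg ARR2 plasmid with 3 µg reporter per 200,000 protoplasts. Record an hour of baseline in 200 µM D-luciferin, add zeatin or mock, and follow the light until hour seventeen. Bring in the extracts once the standard's mock-subtracted area stands well clear of replicate scatter.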